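When does a negative result mean only "not yet"? Many human stem-cell models of the blood-brain barrier form a tight sheet in two days. Mouse versions tested then appear defective, although they seal well after about a week. Why they take longer is unknown.

Prion-infected brain slices raise the same question. Tissue from normal mice loses neurons over months, far more slowly than tissue that overproduces prion protein. On a schedule adapted from the latter, it looks unharmed. In each case, the observation stops before the slower system can show what it does.

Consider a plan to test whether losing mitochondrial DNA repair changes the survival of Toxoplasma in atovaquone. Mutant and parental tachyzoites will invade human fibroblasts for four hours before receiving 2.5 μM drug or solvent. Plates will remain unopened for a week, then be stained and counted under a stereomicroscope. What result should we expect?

The week is calibrated on untreated parasites, which stand where the human barrier cells and overproducing slices stood. Expect good plaques in solvent and few or none in drug. The apparent verdict, that the mutant is wiped out, would be unsafe, because a plaque requires sustained multiplication as well as survival.

Such mutants can tolerate continuous atovaquone while multiplying too slowly for a count at days 5–7, and more than half may eventually form plaques, though the evidence comes from one lineage. Add spare treated plates and examine them at high magnification on days 5 and 7. Healthy vacuoles without clearing mark survivors. Stain the solvent plates as planned, but leave the scoring plates undisturbed in drug and fix both strains at about day 12.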